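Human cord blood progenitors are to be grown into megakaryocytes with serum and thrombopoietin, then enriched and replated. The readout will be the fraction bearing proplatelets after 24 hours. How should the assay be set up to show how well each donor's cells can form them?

The observed fraction reflects both the cells and their medium. In some mouse cultures, withdrawing serum after maturation makes more megakaryocytes form proplatelets, although laboratories disagree. A score in serum therefore might understate what human cells can do, which only testing will establish.

Hold density and thrombopoietin constant, and replate three independent enriched preparations with and without serum. Since the fraction equals forming cells divided by live megakaryocytes, deaths alone can raise it, so record both counts at 24 hours. Go serum-free if numerator and fraction both increase and survival remains adequate.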